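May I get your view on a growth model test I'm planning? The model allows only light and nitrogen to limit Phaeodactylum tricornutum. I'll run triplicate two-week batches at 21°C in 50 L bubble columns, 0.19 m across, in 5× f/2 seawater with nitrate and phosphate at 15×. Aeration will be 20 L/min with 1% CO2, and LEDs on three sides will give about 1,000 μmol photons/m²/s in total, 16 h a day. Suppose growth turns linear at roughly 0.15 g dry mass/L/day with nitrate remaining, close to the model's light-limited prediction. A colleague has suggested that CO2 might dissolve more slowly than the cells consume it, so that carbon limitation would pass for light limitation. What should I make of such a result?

Let's put carbon demand on the board first. At roughly 50% carbon, 0.15 g/L/day needs about 6 mmol/L/day, or 0.4 mmol/L per lit hour. Our gas brings about 8 mol of CO2 during each light period, while the whole column fixes about 0.3 mol, so we need to capture only 4%.

Can it dissolve fast enough? The superficial gas velocity is about 1.2 cm/s, for which a rough transfer coefficient is 20 to 40 per hour. With 1% CO2, saturation is about 0.3 mmol/L, giving a transfer capacity of 6 to 12 mmol/L/h. That is at least fifteen times demand, so sparging would have to be more than an order of magnitude worse than expected for your colleague's mechanism to take over.

What else does the gas do? It mixes the cells, strips oxygen and acidifies the seawater, initially to around pH 7. Phaeodactylum tolerates that, and nitrate assimilation adds alkalinity as it grows. The moderate pH also helps keep our enriched phosphate from precipitating.

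Could the medium impose another ceiling? We have roughly 185 mg/L nitrogen and 17 mg/L phosphorus for about 2 g/L of new biomass. That allows around 0.8% phosphorus, which this alga can grow on, even if dissolved phosphate disappears into its stores. Trace metals are generous at 5×, and it does not require silicate. Meanwhile, a dense culture 0.19 m across absorbs nearly all the incoming light, so a fixed photon supply naturally produces a steady daily gain.

We should therefore read the result as light-limited growth, supporting the model under these conditions, with carbon limitation very unlikely. For inexpensive reassurance, we can check pH late in the light period. It should stay around 7 to 7.8, whereas carbon depletion would push it well above 8.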